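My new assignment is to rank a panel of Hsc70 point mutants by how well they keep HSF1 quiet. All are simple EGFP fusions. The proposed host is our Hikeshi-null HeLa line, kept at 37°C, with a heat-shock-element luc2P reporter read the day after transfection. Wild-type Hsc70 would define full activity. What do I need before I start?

My reference would run backwards. Without Hikeshi, wild-type EGFP-Hsc70 lacks the nuclear access it needs to repress, and it boosts this reporter instead. Protection of luciferase, an HSP70 client, and a real increase in HSF1 output are both plausible reasons for the boost, with neither ahead. Adding a nuclear localization signal makes the fusion strongly suppressive.

I will therefore put that signal on the reference and every mutant, titrate them at equal total DNA, and score a variant as a repressor only when HSPA1A and DNAJB1 mRNAs drop together with luminescence.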